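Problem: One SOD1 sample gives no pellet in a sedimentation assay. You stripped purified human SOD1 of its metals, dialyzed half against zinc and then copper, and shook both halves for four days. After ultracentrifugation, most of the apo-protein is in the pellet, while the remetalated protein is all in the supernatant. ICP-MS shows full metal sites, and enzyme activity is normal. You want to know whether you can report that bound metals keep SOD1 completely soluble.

Possible cause: Adding copper may have changed the protein itself. Copper can catalyze irreversible oxidation of free cysteines while leaving metal content and activity normal. Protein treated this way can stay soluble even where SOD1 metalated in cells aggregates, so the empty pellet may overstate protection.

Remedy: Work through these steps, of which the second and fourth matter most.

1. Obtain SOD1 that was never stripped. Measure the metals in this as-isolated sample, since cells often leave copper sites underfilled.

2. Count free thiols in the as-isolated, apo and remetalated samples. Incubate each at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C, then run SDS-PAGE. Each labeled cysteine moves the band upward. Judge losses against the as-isolated lane, because buried cysteines may label incompletely.

3. If labeling has dropped, look for gains of 32 or 48 Da by intact mass spectrometry. Also reduce a portion, remove the reductant and label again. Added oxygen and a failure to recover point to irreversible oxidation.

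4. Shake as-isolated and remetalated protein with a Teflon bead at 37 °C, either at pH 3 with 1 M guanidine or at pH 7 with 0.1 M TCEP. Wait well beyond the usual lag of 10 to 35 hours before centrifuging. Strip some remetalated protein again and see whether its pellet returns.

5. Credit metal binding if thiols are preserved and stripping restores aggregation. Otherwise, compare as-isolated with apo-protein and give the measured occupancy.

Meanwhile, report that the reconstituted preparation gave no detectable pellet in four days, and that metal binding has not been distinguished from modification during reconstitution. Metals probably do give some protection. The link between oxidation and blocked aggregation is only correlational, since reconstitution usually raises copper content too, which makes the second stripping worth doing.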